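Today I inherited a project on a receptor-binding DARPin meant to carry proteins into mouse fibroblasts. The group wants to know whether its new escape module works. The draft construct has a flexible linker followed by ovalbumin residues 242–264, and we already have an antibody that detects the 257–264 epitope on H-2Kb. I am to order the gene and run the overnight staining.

Most people would order this as drawn, since ending at 264 saves the proteasome a cut. But that cut is my evidence of cytosolic entry. With its C-terminus already finished, the epitope could load surface MHC-I from the medium, and a useless escape module could look effective.

I will keep the upstream flank and continue the native sequence to 277 or 280, giving tails of 13 or 16 residues. I will also try seven. Anything shorter may block surface loading yet be removed too poorly for presentation. Those lengths come from one human HLA epitope on an antibody, so I must check them in this mouse system.

Starting near 4 µM, I will incubate each fusion with cells for 3 hours at 4 °C and separately for 18 hours at 37 °C, then keep the brightest one that stains only when warm. It should give background without the escape module and on receptor-negative H-2Kb cells, and TAP knockout should cut its signal substantially. Then I can credit the module.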